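When does a weak signal conceal an abundant target? The dye thioflavin T brightens on binding amyloid fibrils, yet fibrils grown with an amphipol polymer can leave it dim. Possibly the polymer coats the grooves where the dye sits.

Similarly, mouse TMC1 protein can reach the cell surface yet take up little biotin label, probably because the lysines that accept it are tucked away. Both measurements require access as well as presence.

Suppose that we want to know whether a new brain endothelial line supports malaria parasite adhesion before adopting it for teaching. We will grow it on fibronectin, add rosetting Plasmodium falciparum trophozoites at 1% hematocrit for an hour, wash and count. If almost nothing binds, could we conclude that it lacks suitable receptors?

One binding partner arrives with company, and a covered surface can read as an absent one. Rosettes surround infected cells with uninfected red cells, probably hiding the adhesin PfEMP1 as polymer may hide a fibril's grooves. We might discard perfectly receptive endothelium.

Removing the cover fails here, because purified mature infected cells aggregate with each other. Instead, add unpurified rings at 5% parasitemia and coculture overnight, so that contact precedes rosetting. The resulting adhesion is weak, so rest the slide face down on supports in warm, bicarbonate-free RPMI for 30 minutes to let unbound cells fall. Results differ between laboratories, so compare ring and trophozoite starts, with identical washes and a known receptive endothelium, before judging the new line.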